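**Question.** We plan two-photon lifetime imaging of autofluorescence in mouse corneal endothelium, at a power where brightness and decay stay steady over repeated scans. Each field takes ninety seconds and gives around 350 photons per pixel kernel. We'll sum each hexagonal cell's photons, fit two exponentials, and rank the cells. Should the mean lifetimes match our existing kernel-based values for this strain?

**Best answer.** Most people would ask about photobleaching, but your steady repeat scans put that aside.

I'd look instead at carrying a number from one procedure into another. An estimate can look secure within one run or method, then move well outside its error bars when either changes. People sizing long DNA repeats meet this when one PCR gives convincing peaks and a fresh reaction moves them, possibly because so few templates amplify.

Your kernel values resemble that single reaction, in that their spread tells you nothing about a different analysis. In dim retinal recordings, per-cell fits can give longer mean lifetimes than kernels, perhaps because pooling gathers enough late photons to reveal the slow tail. I'd suspect an upward shift in your cornea too, which could pass for a metabolic change. But it's another tissue, and results from other labs are mixed.

To find out, fit the same fields both ways and take paired differences. Randomly thin the cell histograms to 350 photons and refit: lifetimes should drop if sparse counts are responsible. Try a second estimator too, such as Bayesian fitting, since the offset may change. Keep one method for all compared animals, and rank cells by phasor coordinates, because separate amplitudes and lifetimes can repeat poorly even after summing.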